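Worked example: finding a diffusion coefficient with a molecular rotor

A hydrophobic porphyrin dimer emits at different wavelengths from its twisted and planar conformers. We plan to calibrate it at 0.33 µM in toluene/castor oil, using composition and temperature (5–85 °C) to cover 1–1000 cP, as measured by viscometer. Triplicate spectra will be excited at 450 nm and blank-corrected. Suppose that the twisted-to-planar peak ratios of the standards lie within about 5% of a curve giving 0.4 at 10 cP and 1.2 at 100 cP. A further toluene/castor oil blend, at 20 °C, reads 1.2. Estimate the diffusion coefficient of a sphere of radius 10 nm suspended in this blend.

The calculation has two steps: convert the peak ratio to a viscosity, and then convert that viscosity to a diffusion coefficient.

A rotor can respond to temperature and solvent composition as well as to viscosity, so we should first ask whether a ratio of 1.2 identifies a single viscosity. Here the standards were varied in both composition and temperature, yet they lie within about 5% of one curve. Any separate effect of either variable is therefore small. The unknown belongs to the same solvent family, and 20 °C is inside the calibrated range, so we can read its viscosity directly as 100 cP, or 0.10 Pa s.

The ratio triples over a tenfold rise in viscosity, giving an average log-log slope of about 0.48. If the slope near 100 cP is similar, a 5% uncertainty in the ratio corresponds to roughly 10% in viscosity.

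Although the rotor senses its molecular surroundings, it was calibrated against a viscometer, so the value we read is the bulk viscosity. That is also the value the sphere experiences, because a particle 20 nm across is much larger than toluene or castor oil molecules, and the blend is a simple Newtonian liquid. The Stokes–Einstein equation therefore applies:

D = kT / (6πηr)

At 293 K, the thermal energy is:

kT = (1.381 × 10⁻²³ J/K)(293 K) = 4.05 × 10⁻²¹ J

The friction coefficient is:

6πηr = 6π(0.10 Pa s)(1.0 × 10⁻⁸ m) = 1.88 × 10⁻⁸ kg/s

Dividing the first by the second, and carrying over the rough 10% uncertainty, gives **D ≈ 2.1 × 10⁻¹³ m²/s, or about 0.21 µm²/s**.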